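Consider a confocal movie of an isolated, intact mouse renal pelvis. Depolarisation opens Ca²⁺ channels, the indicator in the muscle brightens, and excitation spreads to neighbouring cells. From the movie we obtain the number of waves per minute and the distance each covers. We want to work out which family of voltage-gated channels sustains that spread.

Compare nicardipine with isradipine from 1 nM to 10 µM in tenfold increments, alongside vehicle and the T-type-selective TTA-A2. This design follows from how waves fail.

A wave travels while enough inward current remains. Remaining current sums each channel's contribution multiplied by its unblocked fraction. Weakly blocked Cav1.3 could therefore preserve frequency and spread under 1 µM nicardipine, while additional T-type block could erase visible waves under equimolar isradipine.

These unconfirmed possibilities make either observation ambiguous. Shared submicromolar suppression points to L-type channels, and TTA-A2 separately probes the T-type term.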